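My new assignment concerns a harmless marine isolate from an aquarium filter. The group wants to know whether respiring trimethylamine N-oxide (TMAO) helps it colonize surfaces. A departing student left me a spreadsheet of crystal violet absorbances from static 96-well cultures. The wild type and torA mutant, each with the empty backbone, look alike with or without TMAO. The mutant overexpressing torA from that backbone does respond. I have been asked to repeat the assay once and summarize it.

It is tempting to write that only overexpression matters, but these numbers merge two habitats. Cells at the meniscus have air, whereas those on the base have reason to use TMAO. If the backbone boosts the meniscus ring, an ordinary response on the base could vanish while an exaggerated one still shows. For a base share f changing k-fold, the total moves by 1 + f(k − 1), so tripling a one-tenth share adds just 20%. I do not know that this isolate behaves that way, and the repeat has to find out.

1. I will revive the backbone-free wild type and mutant to test torA directly and uncover any effect of carriage or selection. Base staining will be my declared readout.
2. All five strains will grow with and without TMAO at 200 µL in flat-bottom strip wells.
3. Before dissolving anything, I will photograph the stained, dried wells in profile and from beneath, grading ring and base independently. This is what the spreadsheet cannot give me.
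4. Should rings be heavy or unequal, I will cover just the base with 50 µL of 30% acetic acid, keeping the tip off the walls. After 15 minutes, lidded and unshaken, I will move it all into 50 µL of solvent in a clean plate.
5. I will soak off the ring in 250 µL for 15 minutes and collect 100 µL.
6. Using matching blanks at 590 nm, I will calculate base = (absorbance − blank) × 2 × 50 and ring = (absorbance − blank) × 250, then compare TMAO responses across strains for base, ring and total.

Sequential extraction is unproven. Spare wells must first show a cleared base, an intact ring and a sum matching whole-well extracts, or I will use image measurements instead. Trimethylamine production will be my separate check on complementation.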